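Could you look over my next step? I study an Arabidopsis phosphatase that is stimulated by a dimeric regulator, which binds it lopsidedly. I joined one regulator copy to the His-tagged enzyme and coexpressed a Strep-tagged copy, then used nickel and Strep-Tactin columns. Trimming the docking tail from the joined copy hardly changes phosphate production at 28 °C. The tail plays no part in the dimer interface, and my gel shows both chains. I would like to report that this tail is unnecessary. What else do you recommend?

First find out whether the trimmed complex survives at 28 °C. Tail contacts with the enzyme may be holding the assembly together, regardless of where the dimer interface lies. If the Strep-tagged copy leaves after purification, it can form wild-type dimers that may stimulate your enzyme in trans. You would still see both bands and good activity, even if you had removed the critical tail.

1. Complete the set with the wild type, each single truncation and the double truncation. Prepare phosphatase alone and unfused enzyme-regulator mixtures too.
2. Compare early and late Strep-Tactin fractions on a gel. Homodimers have two Strep tags and elute later, so a late surplus of that chain is a warning. Pool only early fractions with equimolar chains.
3. Gel-filter cold and assay promptly. Chilling seems to limit separation, but cleaned material can separate again.
4. Measure every construct by size exclusion with multiangle light scattering at 28 °C in reaction buffer. This is the deciding experiment, and a good wild-type trace cannot stand in for the mutants. Look for free regulator dimer and species near twice the intended mass. Use measured masses, because floppy tails shift elution.
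5. Compare activities with the controls, adding a second readout if you have one. Be suspicious if the readouts disagree, or if your mutant matches the unfused wild-type mixture while the fused wild type is faster.
6. Draw conclusions only from constructs that remain one species of the right mass. Describe the others as mixtures, even if they are slow, since disassembly can also lower activity.

If your mutant passes and stays active, you can call that tail dispensable in this assay. If it fails, an intact, active reciprocal mutant would show that the joined copy's tail is sufficient.

Finding free dimer would not prove that it supplied the activity. Titrate wild-type regulator into the double truncation to see whether comparable amounts could do so.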